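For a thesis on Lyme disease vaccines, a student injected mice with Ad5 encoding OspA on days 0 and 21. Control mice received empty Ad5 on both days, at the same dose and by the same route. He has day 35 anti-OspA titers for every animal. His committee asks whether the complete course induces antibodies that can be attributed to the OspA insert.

**1. When does an empty adenovirus control give a misleading answer?**

It misleads when it precedes a vaccine in the same vector and is treated as though nothing had been given. In mice, previous Ad5 exposure generally dampens antibody and CD8 responses to the antigen delivered next, which inflates the apparent worth of a prime. The pattern is not uniform across labs, so anyone asking about a prime should use a buffer-first group and check the vector's effect on each endpoint.

**2. Is that happening to these controls?**

It is not. They received empty vector on both days and were never given OspA, so they had no OspA vaccine response to suppress. The committee is asking about the whole course, and any effect of vector immunity on the vaccinated animals' second dose is part of that course.

**3. How should he analyze the titers?**

He should compare the two groups directly, since only the insert differs. He can report the ratio of geometric mean titers with its confidence interval, or compare the proportions seropositive if control titers fall below detection.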